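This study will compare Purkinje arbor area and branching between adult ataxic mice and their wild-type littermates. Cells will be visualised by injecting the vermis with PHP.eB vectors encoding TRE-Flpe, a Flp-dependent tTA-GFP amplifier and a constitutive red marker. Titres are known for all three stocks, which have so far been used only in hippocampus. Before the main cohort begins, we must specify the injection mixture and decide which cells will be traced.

We will set the ratio specifically for Purkinje cells. Labelling requires leaky Flpe to initiate feedback, which varies by cell type, and our hippocampal mixture could provide 30–300 times too little driver.

A replicated pilot in both genotypes will test driver:amplifier ratios of 1:10, 1:30 and 1:100, since evidence for the central value is limited. Ratios will be calculated as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Only the driver dilution will vary. Amplifier will remain at 60% of the volume, because diluting the entire mixture reduces activation nonlinearly.

Three weeks after injecting 250 nl, we will use native fluorescence to calculate, for each animal, the fraction of red Purkinje cells that are green. We anticipate roughly a tenth at 1:30. Scarce GFP with strong red signal will prompt more driver, whereas weak red signal will prompt a review of delivery and tropism.

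We will adopt the ratio that yields separable arbors slightly away from the injection centre and trace complete cells from that zone.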